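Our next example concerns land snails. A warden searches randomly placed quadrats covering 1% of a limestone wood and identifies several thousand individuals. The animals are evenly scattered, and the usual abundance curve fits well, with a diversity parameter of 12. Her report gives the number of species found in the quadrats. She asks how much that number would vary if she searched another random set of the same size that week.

Start by asking which count needs the error bar. Fisher's variance misleads when it is attached to a total extrapolated far beyond the sample, because it ignores how little was searched. Our warden, though, wants the variation between equal-sized samples from one community. She is extrapolating nothing, and this is the job the classical formula was made for. With thousands of individuals, the variance is close to α ln 2, where α is her logseries parameter. So take √(0.69 × 12), and tell her to expect a standard deviation of about three species.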